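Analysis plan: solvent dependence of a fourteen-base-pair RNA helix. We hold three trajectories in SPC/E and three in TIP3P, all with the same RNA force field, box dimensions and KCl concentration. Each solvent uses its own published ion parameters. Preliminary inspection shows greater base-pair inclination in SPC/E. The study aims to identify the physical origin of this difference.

Before assigning any effect to solvent, we will exchange the ion parameters between the waters, holding ion numbers constant. The potassium supplied for SPC/E tends to occupy the major groove and phosphates more, even at equal concentration, making it our leading explanation. For all four combinations, we will measure inclination over the central ten pairs and count first-shell K⁺, within roughly 3.5 Å of RNA. The inclination change on replacing TIP3P ions with SPC/E ions, averaged over both waters, will estimate the ionic share. Only the rest of the gap will be assigned to water.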